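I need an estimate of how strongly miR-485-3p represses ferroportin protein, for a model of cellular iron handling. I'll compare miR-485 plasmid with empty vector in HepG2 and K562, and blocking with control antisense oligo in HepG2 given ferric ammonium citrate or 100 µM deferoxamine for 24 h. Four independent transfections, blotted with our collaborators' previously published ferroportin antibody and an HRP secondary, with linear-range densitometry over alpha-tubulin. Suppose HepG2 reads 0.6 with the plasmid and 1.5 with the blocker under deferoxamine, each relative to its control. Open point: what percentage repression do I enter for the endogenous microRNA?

The blocker is the comparison that addresses the endogenous microRNA. If blocking raises ferroportin to 1.5, the unblocked level is 1/1.5 of the released level, which means 33% repression. The plasmid's 40% reduction describes added microRNA and supports the direction only.

If that number proved wrong despite clean controls, I would look first at band identity. Ferroportin is a difficult membrane protein to blot, and tubulin, empty vector and control oligo would all look fine with a cross-reacting band. However, your band falls with the microRNA and rises with its blocker. An unrelated protein would have to respond in both predicted directions, which is possible but much less likely than the band containing ferroportin. Your design also supplies a check: in control-oligo cells, the band should be stronger with ferric ammonium citrate than with deferoxamine. Compare those on one gel, and only if that response is missing would I hold the number back for a ferroportin knockdown.

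The other thing those controls cannot see is incomplete blocking, which would make you underestimate repression. As a rough example, if the oligo worked fully in only 70% of cells, complete release would be about 1.7-fold, or 42% repression. It would have to reach only half the cells for the true value to be 50%. That justifies some room on the high side, without a correction you haven't measured.

Enter about 33%, equivalent to multiplying unrepressed ferroportin by 0.67, for HepG2 after 24 h of deferoxamine. Treat it as somewhat conservative and test the model's sensitivity up to roughly 50%. Use the ferric ammonium citrate blocker ratio separately for iron-loaded cells, and don't carry the value over to K562, where you have only overexpression data.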